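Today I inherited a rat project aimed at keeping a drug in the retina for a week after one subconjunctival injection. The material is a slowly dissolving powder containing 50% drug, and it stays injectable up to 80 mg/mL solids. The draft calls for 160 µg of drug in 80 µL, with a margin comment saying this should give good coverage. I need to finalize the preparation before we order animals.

Coverage could work against me, since a wider bleb meets more conjunctival vessels and lymphatics that may carry drug away. Concentrating the same dose could raise retinal levels severalfold.

The thickest usable suspension holds 0.5 × 80 = 40 µg of drug per microliter, so 160 µg fits into 4 µL. I will use that if test shots assay consistently. This advantage rests on little evidence, and its cause is unconfirmed, so one group will get identical solids topped up to 80 µL with saline to test it.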